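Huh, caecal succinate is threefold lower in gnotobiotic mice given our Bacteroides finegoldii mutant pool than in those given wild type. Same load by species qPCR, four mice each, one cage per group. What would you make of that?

I'd treat it as a lead, because with one cage per group you can't separate genotype from cage. A diverse pool should also behave much like wild type, as each mutant is rare.

A cage difference is my first bet, particularly a succinate-consuming contaminant, which species qPCR would miss. If the pool was made by conjugation, one candidate is the E. coli donor, which can survive selection, even without DAP, and could alter succinate. Run 16S sequencing on the caecal contents, plate the inoculum aerobically with and without DAP, and check that sampling time and freezing matched. Next, one mutant may have taken over, or the library parent may differ from your wild type. Tn-seq on the output and sequencing both parents would settle those.

Measure propionate too, since a rise suggests more succinate is being converted. Then compare both inocula in vitro, and repeat with a verified pure pool and at least three cages per group before chasing a mechanism.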